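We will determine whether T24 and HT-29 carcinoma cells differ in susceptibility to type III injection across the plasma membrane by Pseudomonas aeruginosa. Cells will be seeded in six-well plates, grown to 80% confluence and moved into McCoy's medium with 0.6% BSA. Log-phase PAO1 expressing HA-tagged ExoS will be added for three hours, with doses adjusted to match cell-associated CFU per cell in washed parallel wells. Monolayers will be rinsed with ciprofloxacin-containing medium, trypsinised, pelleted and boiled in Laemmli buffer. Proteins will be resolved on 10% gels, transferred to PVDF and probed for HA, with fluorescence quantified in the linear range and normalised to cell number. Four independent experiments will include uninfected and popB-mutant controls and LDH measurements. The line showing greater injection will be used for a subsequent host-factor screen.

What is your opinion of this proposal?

The comparison depends on whether the HA band represents ExoS that actually entered the host cell. Unequal attachment could mimic unequal susceptibility, but matching cell-associated CFU largely addresses that. Secreted ExoS stuck to the cell surface should mostly be removed by rinsing and trypsin, and LDH will flag substantial lysis. Linear fluorescence and normalisation to cell number also suit two lines of different size.

The larger concern is what enters the pellet. Ciprofloxacin does not remove bacteria or their protein, and trypsin cannot reach ExoS inside them. Boiling in Laemmli buffer then releases bacterial ExoS together with the injected pool. The popB mutant appears to control for this, but host contact through a functional translocon triggers secretion and increases exoS expression. The mutant may therefore contain much less ExoS than attached wild-type bacteria, giving a reassuringly faint band that underestimates the background. Equal CFU does not ensure equal ExoS per bacterium on the two lines.

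Location creates a related problem. PAO1 can enter epithelial cells, and over three hours internalised bacteria can express the secretion system and release ExoS from within. Cell-associated CFU combines surface and internal bacteria, while the popB mutant differs in both uptake and intracellular behaviour. A line that favours invasion could therefore appear more susceptible to injection across the plasma membrane, sending your screen towards uptake or intracellular survival factors.

I would proceed with two changes. First, lyse the host cells in mild Triton X-100, spin out intact bacteria, and quantify HA in the supernatant, probing for bacterial RpoA to check for contamination. Triton should also recover the ExoS associated with host membranes. Second, measure gentamicin-protected CFU in the parallel wells, and if the internal fraction is substantial, compare the lines at an earlier time when it is small. I am fairly confident that whole-pellet lysates risk misranking the lines, and less sure how much internal delivery contributes, but both are worth settling before you build a screen.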